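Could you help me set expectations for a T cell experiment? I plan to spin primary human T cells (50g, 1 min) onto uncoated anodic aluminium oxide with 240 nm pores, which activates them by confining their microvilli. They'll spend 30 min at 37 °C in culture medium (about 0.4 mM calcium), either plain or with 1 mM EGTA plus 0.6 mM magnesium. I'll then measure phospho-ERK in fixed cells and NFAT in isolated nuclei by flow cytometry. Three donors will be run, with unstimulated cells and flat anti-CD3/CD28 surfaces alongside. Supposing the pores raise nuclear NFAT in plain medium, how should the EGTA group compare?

Let's start with what the cells see. With 1 mM EGTA against 0.4 mM calcium, we leave roughly 0.1 µM free calcium, which removes the gradient driving influx. Internal stores can still give a brief pulse, but NFAT needs sustained calcineurin activity to accumulate in the nucleus and stay there.

Could we also be removing the stimulus, by stopping microvilli from entering the pores? To explain a large NFAT drop, that would have to abolish most pore contacts. But resting T cells already carry actin-supported microvilli, the spin brings them onto the surface, and uncoated oxide needs no specific integrin ligand. EGTA also strongly prefers calcium, so most magnesium stays free. We might see altered spreading, but wholesale failure to enter is unlikely.

Phospho-ERK helps here because it depends less directly on calcium. If it persists, the cells still sensed the pores. If it falls, that alone doesn't show failed entry, since calcium can also feed into ERK activation.

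So we should expect nuclear NFAT with EGTA to be well below the plain-medium pore group, probably near unstimulated levels, with a similar drop on anti-CD3/CD28 if tested with EGTA. We would read that as pore-induced NFAT activation requiring extracellular calcium.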